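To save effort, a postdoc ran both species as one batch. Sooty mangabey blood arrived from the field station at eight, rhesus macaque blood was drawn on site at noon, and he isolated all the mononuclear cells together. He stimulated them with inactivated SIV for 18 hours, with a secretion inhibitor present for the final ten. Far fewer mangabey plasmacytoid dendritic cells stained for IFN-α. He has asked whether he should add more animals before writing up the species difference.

Move the brefeldin A to two hours after stimulation, and process each sample as soon as it is drawn, before adding any animals. The present schedule may disadvantage mangabeys twice, and a larger group would only repeat that bias.

First, inhibiting secretion for the final ten hours leaves the first eight unrecorded. Both species are transcribing IFN-α vigorously by hour two, but only macaques sustain it. A mangabey cell can therefore respond, release its cytokine and be scored negative. Use 10 µg/mL from hour two until the 18-hour harvest.

Second, the mangabey blood waited at least four hours longer, which may substantially reduce its responsiveness. Stagger the isolations, working at the field station if necessary, so that handling is equally short.

Both effects rest on sparse evidence. He can separate them by dividing one draw into immediate and held portions and blocking each at two, four and eight hours. Any claim of deficiency should also await IFN-α mRNA measurements in inhibitor-free cultures at 2, 4, 8 and 18 hours.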